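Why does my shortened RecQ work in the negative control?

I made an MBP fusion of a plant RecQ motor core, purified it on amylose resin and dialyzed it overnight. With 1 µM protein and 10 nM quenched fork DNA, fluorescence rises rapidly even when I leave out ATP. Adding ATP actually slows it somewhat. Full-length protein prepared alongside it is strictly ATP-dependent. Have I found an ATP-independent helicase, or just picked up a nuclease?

Traces like these can arise when a core binds nucleotide in the expression host and holds it through both column and dialysis. Your no-ATP well would then contain nucleotide delivered by the enzyme. At your concentrations, one per subunit means a hundred per DNA fork. The full-length control cannot exclude this, because it may retain less. Fast unwinding and slowing by ATP do not exclude it either, although the slowing is unexplained.

Work through the following, giving priority to steps 1, 3 and 4.

1. Read A260/A280 on both constructs against dialysis buffer. About 0.6 is ordinary protein, and about 1 points to nucleotide or nucleic acid.

2. Convert the ratio R to nucleotides per subunit with n = ε(R − 0.6)/(15,400 − 2,300R). Use the molar extinction coefficient at 280 nm of the entire fusion, MBP included, for ε. The calculation treats all extra absorbance as adenine nucleotide.

3. Save an aliquot, then dialyze the remainder through fresh buffer until R stops falling near 0.6. Make sure by SDS-PAGE that the fusion is still there and uncleaved. If R remains high, look for nucleic acid.

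4. Compare saved and redialyzed protein at the same concentration, each plus and minus ATP. A newly acquired need for ATP supports carryover. A sample that is dead in both conditions was probably damaged.

5. Purify a Walker A lysine-to-alanine version of the fusion in the same way. If it is inactive, a contaminating enzyme is unlikely. Also confirm on a gel that your fluorescence represents separated strands.

Nucleases and passive melting through single-strand binding become the leading suspects if activity outlasts depletion or mutation.

If dependence returns, report it as "consistent with co-purified nucleotide." Nobody knows how widespread this behavior is, and absorbance is indirect. Identifying the ligand or showing its complete removal takes chromatography or mass spectrometry of a denatured extract.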